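A hurried analyst could decide that the sugar fucose does nothing for the blood protein alpha-1-antitrypsin. In one variant it favours capture of a target enzyme, but clipping the sugar chains' tips to simplify measurement erases that advantage. The fucose probably works by positioning those tips.

Similarly, the protein Bcl-xL can stop inhibiting a calcium channel when its membrane tail is removed for easier purification. It still folds, but possibly no longer sits where it should. In each case, a convenience removes something that the interaction relies on.

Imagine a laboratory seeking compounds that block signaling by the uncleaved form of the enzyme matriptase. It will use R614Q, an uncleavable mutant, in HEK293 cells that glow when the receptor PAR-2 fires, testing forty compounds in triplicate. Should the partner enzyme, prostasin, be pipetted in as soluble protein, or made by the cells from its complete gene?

Here too, the handier reagent lacks a piece. Soluble prostasin, like tailless Bcl-xL, has no membrane tether, and lost activity would leave the compounds nothing to block. A real target might be abandoned.

The cells should make it. Although normal matriptase responds to soluble prostasin, R614Q does not. With active, tethered prostasin it signals about normally, probably thanks to the tether, though dose and timing also differ. The laboratory should introduce 100 ng each of DNA for full-length prostasin, matriptase, PAR-2 and the inhibitor HAI-1 per well of a 24-well plate, and verify the signal against inactive prostasin before screening.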